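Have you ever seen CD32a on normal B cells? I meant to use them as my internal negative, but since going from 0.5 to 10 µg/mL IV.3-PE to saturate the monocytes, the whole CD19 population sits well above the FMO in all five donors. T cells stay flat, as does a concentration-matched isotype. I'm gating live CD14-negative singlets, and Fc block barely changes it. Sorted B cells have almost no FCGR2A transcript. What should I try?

Normal B cells express CD32b and essentially no CD32a, so this is most likely IV.3 cross-reacting with CD32b. Its preference for CD32a is not absolute, and saturating concentrations can reveal the weaker binding. That fits your flat isotype and transcript result, and an IgG-based Fc block competes poorly with binding through the antibody's Fab.

Diluting IV.3 until the B cells look clean risks undercounting CD32a, so block CD32b instead. Keep washed cells on ice in azide-containing buffer, add your Fc block, then unlabelled 2B6, starting at 10 µg/mL for 15 minutes. Use the aglycosylated N297Q form, whose Fc binds Fcγ receptors poorly, and avoid pan-CD32 blockers, which can also mask CD32a. Add IV.3-PE without washing.

The cross-reaction isn't seen in every lab, so confirm it with blocked and unblocked tubes. The B cell signal should collapse while the monocytes, which carry far more CD32a than CD32b, change little. If so, keep 2B6 in every CD32a tube. If the signal survives, titrate 2B6 upwards, then add CD41 to check for adherent platelets, which carry CD32a, although they would usually give a tail rather than a whole-population shift.

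With the block in place, run a twofold IV.3 titration from 0.25 to 20 µg/mL, plotting monocytes and B cells from the same tubes. Use the lowest concentration on the monocyte plateau. Use T cells as your internal negative, B cells to check the block, and the monocyte FMO for background subtraction.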